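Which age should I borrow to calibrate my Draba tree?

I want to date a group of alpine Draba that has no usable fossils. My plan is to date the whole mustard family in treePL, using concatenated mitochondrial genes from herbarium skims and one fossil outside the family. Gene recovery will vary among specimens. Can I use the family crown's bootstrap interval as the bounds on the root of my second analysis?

Best answer: That interval ignores your analysis choices, and every Draba date would inherit the omission. There is a plant family where treePL with one fossil gives crown ages some 15–20 million years apart from the same reads and genome, on nearly the same backbone.

Start with sample inclusion. In that family, demanding about 80% of mitochondrial genes per sample instead of 50% takes roughly 30% off the crown age. Date your matrix at about 15%, 50% and 80%, recording each age and interval. Nobody has shown which cutoff is most accurate.

Next, align a modest gene set with and without a codon-aware method, keeping the taxa that define the crown and fossil nodes. Estimate branch lengths on one topology and date both identically. If the gap exceeds your interval, inspect the alignments and try re-dating everything both ways. Otherwise keep one. Separately, vary smoothing and calibration bounds on a single tree.

Report the spread, and run the Draba analysis with both the youngest and the oldest resulting calibrations.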